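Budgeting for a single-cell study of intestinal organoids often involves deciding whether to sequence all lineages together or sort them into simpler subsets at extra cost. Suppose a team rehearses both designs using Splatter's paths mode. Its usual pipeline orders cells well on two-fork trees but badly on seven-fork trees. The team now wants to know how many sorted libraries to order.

The seven-fork data came from a simulator that never forces branches apart. Bigger trees increasingly bring distant lineage segments into contact, and some pipelines are especially vulnerable, so sorting might solve a problem the organoids do not have.

Before ordering, quantify contact as neighbour edges between non-adjacent branches divided by all neighbour edges, in expression space and the embedding. Confirm it visually, since this ratio is unvalidated. Reassess both designs using only well-separated trees, then replicate with another simulator, such as PROSSTT. These rehearsals support paying for sorting only if large, well-separated trees still defeat the pipeline.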